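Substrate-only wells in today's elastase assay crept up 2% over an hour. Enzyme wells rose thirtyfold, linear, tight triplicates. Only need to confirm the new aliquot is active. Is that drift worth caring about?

No, that drift doesn't matter, and your aliquot is active. A 2% rise is negligible beside a linear thirtyfold increase with tight triplicates. Slight spontaneous substrate hydrolysis or the plate warming up commonly does this.

Subtract the blank slope from the enzyme slope and carry on. Note the corrected rate, concentrations, temperature and reader settings so you have a benchmark for the next aliquot.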